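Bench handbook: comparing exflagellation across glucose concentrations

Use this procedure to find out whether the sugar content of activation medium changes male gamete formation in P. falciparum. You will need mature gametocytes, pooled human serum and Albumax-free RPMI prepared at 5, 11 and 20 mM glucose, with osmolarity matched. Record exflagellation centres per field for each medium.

1. Check the lowest glucose concentration. Serum's own glucose hides a requirement when a medium is meant to contain almost none, but this series starts at 5 mM, far above saturation near 0.3 mM.
2. Add the customary 10% serum throughout, because it supports dependable activation and contributes equally to every tube. Include its roughly 0.5 mM glucose when calculating final concentrations.
3. Wash at 37°C in the matching medium to avoid premature activation.
4. Activate with 100 µM xanthurenic acid at room temperature, counting every sample at 20 minutes so that results are comparable.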